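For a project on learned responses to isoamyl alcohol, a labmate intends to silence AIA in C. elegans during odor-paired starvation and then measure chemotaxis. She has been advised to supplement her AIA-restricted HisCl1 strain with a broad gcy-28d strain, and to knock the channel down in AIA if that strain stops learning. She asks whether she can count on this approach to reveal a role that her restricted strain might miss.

She cannot count on it for this odor, but she should include it. Its success is established for aversive butanone learning. There, restricted strains learn despite histamine, the broad strain hardly learns, and AIA knockdown restores the ability. That is reason enough not to dismiss AIA using her restricted strain alone.

She should first look for increased reversals on histamine in the restricted strain, trying higher expression if the response is slight. She should then condition both strains side by side, with odor-free and histamine-free controls, and wash before testing. Each must learn normally when undrugged and retain attraction after histamine alone.

A controlled defect in the restricted strain would let her simply proceed with it. Normal learning in both, with signs of effective silencing, would justify trying other neurons first. If only the broad strain fails, she should add long ins-1 sense and antisense HisCl1 plasmids in equal amounts and check spread by targeting coexpressed GFP. If learning then reappears on histamine, she should follow up AIA as a contributor.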